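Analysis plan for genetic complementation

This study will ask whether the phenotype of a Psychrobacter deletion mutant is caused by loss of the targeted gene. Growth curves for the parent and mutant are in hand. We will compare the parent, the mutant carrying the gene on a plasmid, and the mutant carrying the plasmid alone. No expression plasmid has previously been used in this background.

Backbone validation will precede cloning. We will default to a shuttle containing a native Psychrobacter replication module, since the broad-host-range vector pBBR1MCS-2 may not replicate in this host. Because findings differ among laboratories, and the unmodified vector serves for complementation in at least one strain, we will test both empty in our mutant.

For each, we will calculate transconjugants per recipient and verify intact plasmid. Retention will be resistant colonies divided by all colonies tested after unselected growth matching the assay's length. Only a backbone that establishes and persists will receive the gene.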